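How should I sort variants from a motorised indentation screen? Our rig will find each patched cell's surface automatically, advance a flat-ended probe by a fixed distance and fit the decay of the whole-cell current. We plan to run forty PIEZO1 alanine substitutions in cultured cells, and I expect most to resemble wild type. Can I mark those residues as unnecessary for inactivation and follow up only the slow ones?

No, the normal-looking ones need pressure clamp as well. Poking catches many slow mutants, but it can miss a substantial defect. This is known for wedge deletions of mouse PIEZO1 in Neuro2a cells lacking the native channel, at room temperature. Probably the cell relaxes under the probe and channels close as force fades, although the assays also differ in scoring and recording configuration. Automating the movement would not prevent that relaxation.

Labs get differing results, and your residues and probe are different, so include a check.

1. Run wild type, a variant that looks normal on your rig and a known slow mutant through both assays. Score time constant and fraction remaining at the same elapsed time. Provided the slow mutant is detected, keep suction if it alone finds a defect, and change the rig's readout if matched scoring finds it.
2. For the suction recordings, hold cell-attached patches at −60 mV, using a high-potassium bath to zero the resting potential.
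3. Apply 500 ms steps in 5 mmHg increments to −80 mmHg. Precede each with one second at +5 mmHg, and allow about ten seconds for recovery.
4. Fit normalised peaks to I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 the midpoint and k the slope factor. This picks up sensitivity shifts.
5. Average peak divided by end current over −50, −55 and −60 mmHg. Wild type should be near 5, and a badly impaired variant near 2.
6. Give 500 ms at −60 mmHg, rest five seconds at zero, then repeat the pulse directly after 500 ms at −20 mmHg. Expect wild type to lose about half its response and a badly impaired variant to lose little.

Keep the rig for amplitudes and thresholds, and mark a substitution as normal only once steps 5 and 6 both agree with matched wild type.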